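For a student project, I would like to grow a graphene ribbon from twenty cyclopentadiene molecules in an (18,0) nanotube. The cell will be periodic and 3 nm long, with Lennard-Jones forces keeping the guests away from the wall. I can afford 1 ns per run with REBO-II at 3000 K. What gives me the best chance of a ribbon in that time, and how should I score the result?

Make the C–H bonds a little weaker, and be strict about how little. Unmodified REBO-II holds on to enough hydrogen to block complete fusion, and hotter runs tend in practice to destabilize the tube.

Find β, the exponent in the attractive C–H term, and change 1.4344 to 1.54 Å⁻¹. Leave the other parameters alone and don't delete any hydrogen. An isolated C–H bond will now cost about 3.8 eV to break instead of 4.5. This is tuned to reach a known product, so your trajectory won't tell you real reaction speeds or pathways.

Don't round up to 1.6 for good measure. Each precursor has a small working range somewhere within about 1.50–1.56, and above its range you can get clumps or closed cages, perhaps because the edges run short of hydrogen.

Score both the number of hexagons and the guests' mean distance from a fitted plane, since a cage can do well on the first. Begin at 1.54, go 0.01 higher if hydrogen-rich scraps remain, and go 0.01 lower if the carbon rolls up or clumps.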